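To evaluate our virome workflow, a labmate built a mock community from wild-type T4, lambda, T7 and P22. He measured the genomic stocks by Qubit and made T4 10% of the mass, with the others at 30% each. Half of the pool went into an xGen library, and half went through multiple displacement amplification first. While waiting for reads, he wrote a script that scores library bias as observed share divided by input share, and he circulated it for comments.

The script's input shares need changing. T4 cytosines are hydroxymethylated and glucosylated, and Qubit apparently registers only around a third of such DNA. Since xGen's single-stranded ligation recovers it fairly well, expect T4 at about two to three and a half times its nominal share. The script would blame the kit for DNA that was really in the tube.

He should measure thoroughly purified stocks by absorbance and Qubit, then divide each absorbance-to-Qubit ratio by the typical ratio of the three ordinary phages. Calling that k, the input share is k × Qubit mass, divided by the sum over all four. A provisional k of 3 for T4 gives weights of 30 each, so every phage should be scored against 25%.

The amplified half is where T4 should nearly vanish, with a share at least a hundredfold or so below that from ligation. That would be real preparation bias.

The correction rests on few replicates and may overpredict T4. To isolate any remaining ligation penalty, he can compare absorbance-balanced pools containing either wild-type or less modified T4.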